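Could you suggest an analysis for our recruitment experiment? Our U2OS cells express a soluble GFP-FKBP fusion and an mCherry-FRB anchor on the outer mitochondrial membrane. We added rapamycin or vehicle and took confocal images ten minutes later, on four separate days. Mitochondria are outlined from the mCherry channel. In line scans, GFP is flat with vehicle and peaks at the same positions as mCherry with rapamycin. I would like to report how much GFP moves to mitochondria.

Your GFP peaks coincide with the mCherry peaks, as expected for a soluble protein binding the very anchor that defines your mask. Ordinary within-mask enrichment will answer your question.

That measurement fails when a protein gathers beside an organelle, for example on vesicles. The recruited signal then falls outside the outline and may be counted as local background. Your scans place it inside, so you do not need a proximity analysis.

1. Subtract background measured in a cell-free area, and exclude saturated cells.
2. Segment mitochondria from mCherry, using the same rule for both treatments.
3. For each cell, divide mean GFP within the mask by mean GFP in cytoplasm clear of mitochondria and their blurred edges.
4. Average these ratios for each treatment on each day, and compare the four pairs of means.

Expect a ratio near 1 with vehicle and a higher one after recruitment. Use cells with similar expression levels, since excess GFP fusion can saturate the anchor. Report the change in enrichment with its confidence interval, alongside a representative line scan.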